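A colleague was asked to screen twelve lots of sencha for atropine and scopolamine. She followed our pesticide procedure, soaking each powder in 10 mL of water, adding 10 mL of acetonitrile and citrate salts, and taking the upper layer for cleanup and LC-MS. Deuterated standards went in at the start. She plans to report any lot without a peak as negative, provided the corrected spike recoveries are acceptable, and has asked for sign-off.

Signing now could clear tea whose alkaloids were thrown away during preparation. Soaking markedly reduces their signal in this citrate-buffered QuEChERS procedure, probably because both bases are charged near pH 5 and remain in the lower, aqueous layer. The deuterated standards are lost alongside them, so corrected recovery can look perfect while small peaks disappear.

She should start again with 2.5 g of dry sencha, the standards and 20 mL of acetonitrile alone. After vortexing for one minute and shaking for 30, she can add about 1.6 g of the salts, vortex, centrifuge and continue with cleanup and concentration.

Support for omitting water rests on little replication, so she should also run blank sencha both ways at equal acetonitrile volumes. Dividing the raw area of a spike added before extraction by that of one added afterward gives absolute recovery. The soak should return only if this check supports it. Since weed fragments may extract less easily than spikes, she should also check a contaminated sample against acidified aqueous methanol before clearing lots.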